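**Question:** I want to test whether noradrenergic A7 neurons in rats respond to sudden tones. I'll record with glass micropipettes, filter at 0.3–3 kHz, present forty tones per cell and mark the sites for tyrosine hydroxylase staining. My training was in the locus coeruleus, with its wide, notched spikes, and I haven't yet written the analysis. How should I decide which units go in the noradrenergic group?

**Best answer:** You'll be defining membership in a new population with a picture formed in another. If that picture hardens into a checklist, true members missing one item disappear, and those left seem to prove the checklist right. Water testing has this problem: some genuine Legionella isolates fail both standard confirmation tests, nobody knows why, and it takes an independent method such as PCR to recognise them.

For you, the tempting items are the notch and the width. Insisting on a notch could cost most of your putative noradrenergic cells, whose tone responses would then be assigned to the other group. Duration mixes the groups too, since an ordinary spike can simply be slow throughout.

The useful fact about A7 is that noradrenergic-type spikes have an ordinary first phase followed by a late trough. Turn each average so that its main peak points up. From onset, measure D2 to the baseline crossing after the peak and D3 to the trough. Dividing D3 by D2 cancels overall slowness. Take values above roughly 1.7 as candidates, letting the gap in your own distribution refine that tentative figure before you look at tone responses. With no gap, don't force a split. Candidates recorded among stained neurons go in your putative noradrenergic group, with or without a notch.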